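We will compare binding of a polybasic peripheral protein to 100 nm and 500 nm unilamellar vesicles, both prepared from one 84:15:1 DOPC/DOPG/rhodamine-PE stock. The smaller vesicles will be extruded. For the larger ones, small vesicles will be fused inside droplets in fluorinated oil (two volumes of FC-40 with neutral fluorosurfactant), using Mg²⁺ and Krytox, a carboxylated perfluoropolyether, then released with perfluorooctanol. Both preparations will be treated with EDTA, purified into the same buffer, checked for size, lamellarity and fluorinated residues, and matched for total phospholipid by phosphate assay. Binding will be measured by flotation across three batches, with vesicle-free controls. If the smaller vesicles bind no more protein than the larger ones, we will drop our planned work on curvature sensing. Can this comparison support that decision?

Your decision requires the two preparations to present the same membrane apart from curvature. Several possible differences are already covered. EDTA and buffer exchange address Mg²⁺ that would screen the charge, and the residue check addresses Krytox, which could add negative charge, as well as perfluorooctanol. With lamellarity checked, equal phosphate gives nearly equal exposed lipid, since the outer leaflet's share differs by only a few percent between these sizes. Vesicle-free controls cover protein that reaches the top fraction on its own.

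The common stock, however, guarantees only the same starting composition. The larger vesicles alone pass through a step in which Mg²⁺ draws lipid to a carboxylated interface, which is then broken and discarded. That interaction should favor anionic DOPG over DOPC. DOPG could be left behind at the interface, or it could be preferentially recruited into the vesicles you recover. Neither shift is certain, but your checks would miss both. Each lipid contains one phosphate, so matching phosphate restores the total without restoring the ratio, and rhodamine fluorescence does not report DOPG either.

Could a shift be large enough to matter? Binding of a polybasic protein can depend steeply on anionic lipid content around 15%, so a change of a few percentage points could rival a curvature effect. Depletion in the larger vesicles would create a false preference for the smaller ones. Enrichment could cancel a real preference, producing exactly the result on which you would abandon the project. Three batches would simply repeat a systematic shift.

As planned, then, the comparison cannot support dropping the work. Before the binding experiments, measure the DOPG to DOPC ratio in both finished preparations from each batch, using calibrated HPLC or mass spectrometry with internal standards. If the ratios differ, extrude the smaller vesicles from a mixture matching the measured composition of the larger ones. Once the compositions agree, finding no extra binding to the smaller vesicles at subsaturating conditions would be reasonable grounds to set aside curvature sensing over this size range.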